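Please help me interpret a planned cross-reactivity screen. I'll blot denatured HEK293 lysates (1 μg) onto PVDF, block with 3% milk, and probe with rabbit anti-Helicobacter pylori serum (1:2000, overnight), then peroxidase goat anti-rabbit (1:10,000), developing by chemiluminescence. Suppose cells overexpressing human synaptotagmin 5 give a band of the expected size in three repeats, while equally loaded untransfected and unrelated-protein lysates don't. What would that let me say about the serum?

You could say that the serum contains antibodies that recognise denatured human synaptotagmin 5, which makes it a good candidate cross-reactive antigen.

The band has the expected size, is reproducible and appears only when that protein is expressed. The untransfected lysate argues against an ordinary HEK293 protein, and the unrelated-protein lysate argues against an effect of transfection or general sticking to an abundant product.

Could the goat secondary be producing the band by itself? It would have to bind synaptotagmin 5 selectively, since every lane receives the same reagent. Synaptotagmin 5 is neither an immunoglobulin nor a known antibody-binding protein, and a 1:10,000 dilution on a milk-blocked membrane with only 1 μg of lysate leaves little scope for weak, chance binding. That explanation is too unlikely to change the reading.

Describe the result as reactivity of the anti-H. pylori serum with synaptotagmin 5 on immunoblots. Whether those antibodies were elicited by a bacterial epitope, and whether they bind the folded protein, are separate questions for follow-up work.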